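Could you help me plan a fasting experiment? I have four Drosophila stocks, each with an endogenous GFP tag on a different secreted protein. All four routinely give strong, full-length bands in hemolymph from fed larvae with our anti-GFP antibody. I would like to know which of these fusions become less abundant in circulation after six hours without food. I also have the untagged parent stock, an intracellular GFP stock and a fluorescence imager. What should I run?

Most people would start by blotting fed and fasted hemolymph side by side for each stock, and that is the right design here.

Extra calibration is needed when you judge a list of untested candidates by how many give bands. Some genuine circulating proteins never show up as GFP fusions, so you need a panel of known ones to learn the miss rate. Your four already show up under your conditions, and each has its own fed sample as a reference. You can proceed without that panel.

1. Stage the larvae carefully and split each stock between food and a moist, food-free dish for six hours. Set up at least three independent collections.

2. Bleed both groups at the same time into cold buffer with protease inhibitors. Avoid tearing the gut, and spin out the cells.

3. Treat the untagged and intracellular GFP stocks the same way under both diets, to reveal background bands and leakage.

4. Run a dilution series of each fed sample and choose a load within the linear range, leaving room to see a decrease.

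5. Load equal hemolymph volumes, keeping each fed and fasted pair on one membrane. Stain for total protein to check loading and transfer, remembering that fasting may itself alter protein content.

6. Probe for GFP and measure the band at the expected fusion size, subtracting local background. Check that it is absent from the untagged stock and exceeds leakage.

7. Divide the fasted signal by the fed signal for each collection. Average the log ratios and report the fold change with its confidence interval.

If a band vanishes on fasting while its fed partner stays strong and transfer is even, report that the full-length fusion fell below the detection limit. Whether that reflects lower production, retention in the tissue or faster breakdown is a question for a follow-up experiment.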